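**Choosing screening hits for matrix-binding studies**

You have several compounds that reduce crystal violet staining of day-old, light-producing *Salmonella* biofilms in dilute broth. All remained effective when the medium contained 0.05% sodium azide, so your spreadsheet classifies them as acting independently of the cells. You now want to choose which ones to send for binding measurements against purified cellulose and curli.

Recheck the classification first, because preservative doses can leave biofilm cells responsive. Expect to need roughly 6% (w/v) azide for 2 hours, although evidence is limited. Titrate 0.5–10%, reading luminescence every 15 minutes, and retest while maintaining the lowest dose that holds the signal at background. Confirm that azide alone preserves biomass. Advance compounds that still disperse. Those that stop working, then work after washout, probably need active cells. These quantities are potentially lethal, so weigh azide in a fume hood and remove it before adding acid.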